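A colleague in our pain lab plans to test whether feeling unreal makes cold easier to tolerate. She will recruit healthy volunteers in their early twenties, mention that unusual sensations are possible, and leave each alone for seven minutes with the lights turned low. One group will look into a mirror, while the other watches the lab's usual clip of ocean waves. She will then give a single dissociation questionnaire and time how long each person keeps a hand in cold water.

The ocean clip needs replacing. In this setting, neutral nature video increases depersonalization/derealization (DPDR) among people of average or high trait dissociation, and increases absorption across the whole trait range. Equal tolerance times might therefore mean only that both groups felt unreal. A single questionnaire afterward would not reveal that both had risen.

She should have the comparison group read a factual piece, perhaps on the history of pottery, for the same time in the same room and light. Reading brings no detectable increase in DPDR, even in high dissociators. It does deepen absorption in average and high dissociators, so she needs separate DPDR and absorption scores before and after each condition.

Trait scores should be collected on a previous day, with enough volunteers to inspect the control's change at each level. She should also pilot the mirror, clip and article in her own room, keeping the article if the outcome is unclear.

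I recommend proceeding with reading, and interpreting tolerance times once the mirror shows the larger DPDR increase, high dissociators included.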